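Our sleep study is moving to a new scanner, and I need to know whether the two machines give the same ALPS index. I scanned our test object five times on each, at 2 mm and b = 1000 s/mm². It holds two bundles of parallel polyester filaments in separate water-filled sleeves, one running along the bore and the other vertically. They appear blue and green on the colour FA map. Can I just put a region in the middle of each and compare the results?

Yes, you can. Placement by colour becomes unreliable in the brain, where left–right fibres can share a voxel with the main tract and raise Dxx without altering its hue. Your filaments are parallel and each bundle has its own sleeve, so no voxel contains a second fibre population. There is no need to screen for crossings.

1. Process all ten scans identically, including correction for eddy currents and distortion. Otherwise, a processing difference could pass for a scanner difference.

2. Confirm that the blue bundle lies along the image z axis and the green bundle along y. The index uses diffusivities along fixed axes, so a tilt changes it.

3. Fit the tensor, and save the Dxx, Dyy and Dzz maps along with colour FA.

4. With the scanner labels hidden, choose a slice through both bundles on the ordinary colour map. Centre a 2 × 2 voxel region in each, clear of sleeve walls and air bubbles. Sample the same physical spot every time, since packing may vary along a bundle.

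5. Take the regional means and calculate ALPS = (Dxx,blue + Dxx,green)/(Dyy,blue + Dzz,green). All four terms describe diffusion across the filaments, so evenly packed bundles should give a value near 1.

6. Report each scanner's mean and standard deviation, together with the difference between the means and its confidence interval. Compare that interval with the smallest effect that would matter in your sleep study.

If the machines disagree, inspect the four diffusivities separately to see whether one axis is responsible. Then check positioning, echo time, the object's temperature and gradient calibration. If they agree, you have good evidence that the hardware measures this ratio consistently in your test object. Scanning a few volunteers on both machines will show whether that agreement carries over to people.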